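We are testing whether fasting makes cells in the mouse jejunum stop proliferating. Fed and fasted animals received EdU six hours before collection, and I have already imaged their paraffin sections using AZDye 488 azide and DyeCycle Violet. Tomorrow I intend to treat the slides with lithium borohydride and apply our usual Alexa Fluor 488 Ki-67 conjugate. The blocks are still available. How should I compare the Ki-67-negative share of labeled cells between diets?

Once EdU has been clicked with AZDye 488 in these sections, its fluorescence outlasts borohydride, even though your antibody's dye would bleach. Tomorrow's green image would make almost every labeled nucleus look Ki-67-positive. Both diets could show a negative share near zero, concealing any real difference. A second bleach will not solve this.

1. Switch to far-red Ki-67 for the slides already clicked, and assign nothing else to green.
2. Before adding antibody, capture a baseline with your intended Ki-67 settings.
3. Stain, image and register on DyeCycle Violet. Neither it nor EdU needs renewing.
4. Run a neighboring section without Ki-67 antibody to estimate how often EdU nuclei cross your threshold falsely.
5. For each mouse, divide EdU-positive, Ki-67-negative nuclei by all EdU-positive nuclei, and compare those values between diets.

To keep your usual conjugate, cut fresh sections. Image Ki-67, treat with 1 mg/mL lithium borohydride for 15 minutes, check that green has disappeared, and only then develop EdU. Its detection tolerates the earlier treatment.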